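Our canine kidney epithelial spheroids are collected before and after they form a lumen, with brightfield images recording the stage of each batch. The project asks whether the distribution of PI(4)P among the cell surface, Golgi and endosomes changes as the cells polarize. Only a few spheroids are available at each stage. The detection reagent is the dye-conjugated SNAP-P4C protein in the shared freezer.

1. Keep each batch together and include markers for all three compartments. This probe labels them simultaneously, so the digitonin and saponin split used for antibodies would waste spheroids and prevent comparisons within cells.
2. Preserve membranes with 4% paraformaldehyde and 0.2% glutaraldehyde in PBS, added at 37°C and left for 20 minutes at room temperature.
3. Rinse twice and neutralize leftover aldehyde with 50 mM ammonium chloride in PBS for 20 minutes.
4. Cool the samples by washing on ice in 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂, pH 7.2.
5. Supplement that buffer with 0.5% saponin, 5% BSA and 500 nM probe. Allow 45–60 minutes on ice to permeabilize, block and stain at once.
6. Give three cold washes, then secure the probe with 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature. Quench, rinse and mount.
7. Verify each pool, because the evidence is largely qualitative and from HeLa cells. Given separately at 100 nM for 30 minutes, GSK-A1 should mainly dim the surface, PI4KIIIβ-IN-10 the Golgi, and PI-273 endosomes and some Golgi.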